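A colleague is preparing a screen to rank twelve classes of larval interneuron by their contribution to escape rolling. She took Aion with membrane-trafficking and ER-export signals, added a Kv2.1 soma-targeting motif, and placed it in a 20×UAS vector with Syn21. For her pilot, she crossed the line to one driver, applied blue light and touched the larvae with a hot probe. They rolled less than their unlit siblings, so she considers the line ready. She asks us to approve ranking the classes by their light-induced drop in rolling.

The ranking should wait, because the pilot never established that unlit larvae are normal. Trafficking signals lower the expression needed, and enhanced Aion driven from 20×UAS can impair nociception before illumination. Such animals may still respond to light. An important class that is already partly disabled would show a small drop and could rank near the bottom.

1. Rebuild in a 5×UAS vector, such as pUAST-attB at attP2, omitting Syn21 as a precaution. If she wants to compare strengths, both lines should occupy the same landing site.

2. Do not count on the Kv2.1 motif. Its benefit in mammalian neurons should not be expected in larvae.

3. For every driver, compare dark-reared, retinal-fed larvae with both parental controls and no-retinal siblings before any activating light. This is the decisive check. If rolling is abnormal, exclude light leaks and lower expression. Use stronger expression only where the baseline is normal and silencing is inadequate, as may happen with a weak driver.

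4. Start with 460 nm at 0.08 mW/cm² for 30 seconds. Slowly closing channels accumulate in the open state, so bright light is unnecessary. Reset with 595 nm at 7 mW/cm².

5. Test duration and immediate reversal in separate animals. The open fraction falls roughly as exp(−t/τ), with τ near 15 minutes. Behaviour need not follow that curve exactly, so confirm that inhibition covers her scoring period, and use the same delay for every class.

Validate the line on a driver known to affect rolling. It should give normal responses beforehand, clearly reduced responses throughout the interval, and recovery after reset. Complete abolition is not expected. Then rank only crosses with normal baselines.

The baseline problem is known from one opsin in one circuit, and the vectors differ in more than UAS number, so 5×UAS is a starting point that each cross must test.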